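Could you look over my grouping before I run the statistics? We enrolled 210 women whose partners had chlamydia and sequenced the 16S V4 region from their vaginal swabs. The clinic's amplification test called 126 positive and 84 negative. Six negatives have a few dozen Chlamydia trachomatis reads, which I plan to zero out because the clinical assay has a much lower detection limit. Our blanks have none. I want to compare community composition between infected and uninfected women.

Keep those reads, because most of the six may be infected. A detection limit applies only to what reaches the tube, and the clinic's swab may have collected too little.

The expected infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], with p for prevalence, Se for clinical sensitivity and Sp for specificity. At your 60% prevalence, 95% sensitivity and near-perfect specificity give 7%, or about six women. Sensitivities of 90% to 98% give 13% to 3%. Missed infection could therefore explain all six.

Run replicate C. trachomatis qPCR on separately extracted cervical specimens, plus endometrial specimens if you have them. Include blanks and women negative by both methods. The evidence that such cases usually confirm is thin, and similar positivity in those women would undermine your confirmation.

Move confirmed women into the infected group, and repeat the comparison with the original labels as a sensitivity analysis. Leave all 126 positives where they are, even those without reads, since sequencing misses many infections.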